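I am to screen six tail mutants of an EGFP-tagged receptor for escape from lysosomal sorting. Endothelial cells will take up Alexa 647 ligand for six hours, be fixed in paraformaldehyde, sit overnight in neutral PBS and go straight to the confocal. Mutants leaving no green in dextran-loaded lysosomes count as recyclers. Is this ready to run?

I would be trusting an outside solution to set conditions inside a closed compartment. Whatever a treatment cannot reach stays as it was. In antibiotic screens, glowing test bacteria can survive at a well's rim, probably because the drug crosses agar poorly, and real producers get missed.

Here the PBS has to get in, because lysosomal acid dims EGFP. Lingering acidity is unproven, but lysosomal GFP can stay invisible after fixation and neutral storage, then show after permeabilization. I could call a normally sorted mutant a recycler.

So I will permeabilize before scoring. Using fixable dextran, I will give duplicate fixed dishes 0.25 mg/mL saponin in neutral PBS for 20 minutes, then image both sets identically. Green that appears means delivery. Mutants that stay dark get anti-receptor staining and lysosomal protease inhibitors before I credit them with escape.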